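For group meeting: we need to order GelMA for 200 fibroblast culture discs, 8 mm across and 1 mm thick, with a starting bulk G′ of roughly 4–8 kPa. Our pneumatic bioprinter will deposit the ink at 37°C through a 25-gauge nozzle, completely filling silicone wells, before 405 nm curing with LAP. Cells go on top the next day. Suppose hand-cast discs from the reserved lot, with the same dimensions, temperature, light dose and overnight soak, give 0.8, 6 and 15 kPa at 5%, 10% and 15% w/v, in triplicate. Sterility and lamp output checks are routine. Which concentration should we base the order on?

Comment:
Our hand-cast numbers put 10% in the middle of the target, with 5% far too soft and 15% about twice the upper limit. What we need to settle is whether a printed disc would differ enough from a cast one to make that comparison misleading.

Thermal history is the strongest candidate. GelMA that cools before curing forms triple helices, and crosslinking that ordered network can give a much stiffer gel. This would matter if we were printing chilled ink to make filaments hold their shape. However, we are dispensing at 37°C, and the cast discs were made at the same temperature and dimensions. Small volumes will cool in the wells by either route, so we have no particular reason to expect a large difference.

We might also wonder about the 25-gauge nozzle, but warm 10% GelMA is a fairly thin liquid whose chains relax quickly after shear. It will merge into a continuous pool in a completely filled well, leaving no lattice pores or strand boundaries to lower the bulk modulus. There are no cells in the ink to be damaged or to scatter light. Oxygen can inhibit curing at the surface and beside silicone, but the cast measurements already reflect curing a disc of this thickness at our light dose, and our specification concerns bulk G′.

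Batch variation and swelling could each shift the modulus considerably, except that we measured the reserved lot after the same overnight soak. That is the state the fibroblasts will meet when we seed them. Whatever they do to the gel later falls outside a starting stiffness requirement.

We can be quite confident in basing the order on 10% w/v from the reserved lot, without a separate printed concentration series. Each disc holds about 50 µL, so 200 need about 10 mL of ink, containing 1 g of GelMA. Ordering 2 g will cover cartridge dead volume, priming and rejected discs.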